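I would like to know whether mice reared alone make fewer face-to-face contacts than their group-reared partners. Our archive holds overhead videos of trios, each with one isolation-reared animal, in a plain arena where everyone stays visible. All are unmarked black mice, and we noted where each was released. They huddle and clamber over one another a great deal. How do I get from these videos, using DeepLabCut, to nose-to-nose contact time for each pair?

Your measure depends on having the right noses during contact. That is where multi-animal DeepLabCut drops points and swaps identities, so a tightly huddling pair could look unsociable. More labeling barely helps. Make the mice distinguishable, then use a single-animal project with separate body parts for each one.

1. Run a multi-animal tracker only as a first pass, with about six points per mouse. Tracking just two can fail.
2. Correct its identity swaps, starting from your release notes.
3. Draw two points per mouse onto the video, in one color per individual. These markers can be imperfect, and having roughly three quarters correct may suffice. Use the marked videos for both training and prediction.
4. Create a project with `multianimal=False`. Define every combination of mouse and landmark, such as `magenta_nose`, `lime_nose` and `teal_nose`. Eight landmarks give 24 parts. Keep skeleton links within animals. This step matters most, because every named point now gets a prediction without assembly or linking.
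5. Label all three mice by their markers, with many huddles. Add about 200 frames per round until held-out accuracy levels off, and budget for several rounds.
6. Hand-label separate crowded and uncrowded scenes. A correct point has the right mouse and landmark and lies within a tolerance tighter than your contact distance. Compare the modes by correct points divided by all hand-labeled points. Also calculate correct points divided by predicted points, but do not choose by it, because it ignores gaps. The evidence for this approach is limited, so this check matters.
7. Tally misplaced points, wrong landmarks and wrong identities separately, as the first two may rise. Flag jumps and implausible body lengths, and delete intervals before all mice are released, since absent animals still get coordinates.
8. For each pair, count frames with noses within your contact distance and divide by the frame rate. Compare pair types within trios, treating each trio as one replicate.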